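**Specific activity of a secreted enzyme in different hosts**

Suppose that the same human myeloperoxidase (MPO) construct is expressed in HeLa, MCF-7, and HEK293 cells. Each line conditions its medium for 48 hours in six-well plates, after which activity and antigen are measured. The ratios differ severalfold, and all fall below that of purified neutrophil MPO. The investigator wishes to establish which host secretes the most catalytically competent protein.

These ratios cannot yet rank the hosts. Secreted MPO encounters hydrogen peroxide formed by cells and by light acting on medium. The resulting inactivation is permanent, unequal among lines, and invisible to the ELISA, so it must be prevented during culture.

Condition the cells in light-shielded complete medium with catalase, renewing both every 24 hours. Begin near 0.5 µM and, since no optimum is established, titrate to a shared dose that gives plateau specific activity in all three hosts. Run unprotected cultures and catalase-treated untransfected cells alongside. On collection, add 50 nM catalase and 1 mM PMSF, clarify, and freeze at −80°C.

Catalase and serum must be removed before activity is read. Bind MPO to wells coated with 2 µg/mL polyclonal antibody, wash, and apply TMB for 30–45 minutes. Determine antigen in other wells against the same purified standard.

Relative specific activity, 100 × active MPO / total MPO, should now approach 100%. A host is suspected of making poorer enzyme only when it still lags with catalase at saturation.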